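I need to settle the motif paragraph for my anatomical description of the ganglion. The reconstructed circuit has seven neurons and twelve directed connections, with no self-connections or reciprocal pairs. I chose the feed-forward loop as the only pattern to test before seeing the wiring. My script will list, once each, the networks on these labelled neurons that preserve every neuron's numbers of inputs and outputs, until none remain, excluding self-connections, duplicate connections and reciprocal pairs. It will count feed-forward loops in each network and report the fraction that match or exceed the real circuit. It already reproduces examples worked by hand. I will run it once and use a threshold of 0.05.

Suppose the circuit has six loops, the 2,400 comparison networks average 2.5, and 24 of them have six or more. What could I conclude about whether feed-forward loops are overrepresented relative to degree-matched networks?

Twenty-four networks out of 2,400 gives a tail fraction of 0.01, and six loops is 2.4 times the comparison average. With only seven neurons, loop counts take few values and loops can share connections, so I would distrust a normal approximation. This calculation uses none. It lists every permitted network once, which makes the fraction exact and leaves no room for a biased sampler. Ties count against the circuit, and the real wiring is itself among the 24, as it should be.

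Could the comparison be unfair? Neurons with many inputs or outputs tend to form loops simply by being well connected, but every comparison network preserves those numbers for each neuron. Reciprocal pairs could change both the opportunities for loops and the way they are counted, but they are absent from the circuit and its comparisons alike. Treating neurons as labelled is also appropriate, since they are distinct cells and I am asking how else those cells could have been connected.

A fraction of 0.01 would impress me much less if I had searched many patterns and kept the best. Here I chose one before seeing the wiring, with a single run and a fixed threshold, so there is nothing to correct for. A coding error is always conceivable, but the script reproduces examples worked by hand, and nothing in these numbers gives me a reason to reopen it.

That leaves the reach of my claim. Nearby neurons might connect preferentially and so produce extra triangles. That would be a possible explanation of the excess, which would still exist relative to degree-matched networks. An anatomical description of this circuit does not require me to establish why the loops arose or what they do.

I am confident in that comparison and would write: “Feed-forward loops were overrepresented in the reconstructed circuit relative to all 2,400 networks with the same input and output degrees and no self-connections, duplicate connections or reciprocal pairs (six observed, comparison mean 2.5, exact one-sided p = 0.01).”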